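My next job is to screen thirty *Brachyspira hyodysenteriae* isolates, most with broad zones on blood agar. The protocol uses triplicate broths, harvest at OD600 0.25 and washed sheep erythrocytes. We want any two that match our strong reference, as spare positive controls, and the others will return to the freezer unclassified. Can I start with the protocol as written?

These are different strains facing one sampling rule, which will favour whichever ones it happens to suit. In neuroscience, keeping only the most active moments favours recorded grid cells over simple simulations, while random sampling reverses the ranking. Here, an isolate that is weak on agar and at 0.25 can reach full haemolysis around 0.55, so a weak label would require a denser retest.

But I'm assigning no weak labels. I may well pass over a late performer, and it won't matter, because any two strong isolates will do. The effect can't undo a match that I actually observe.

I'll run the single harvest, with the reference at the same density and the usual broth and detergent controls, and keep two isolates that match it across their replicates.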